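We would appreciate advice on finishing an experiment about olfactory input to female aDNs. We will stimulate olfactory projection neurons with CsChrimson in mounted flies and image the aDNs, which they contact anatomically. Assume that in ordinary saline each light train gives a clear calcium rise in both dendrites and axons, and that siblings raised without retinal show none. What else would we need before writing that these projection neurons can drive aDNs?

You would need only the usual analysis. For each region, calculate ΔF/F as (F − F0)/F0, taking F0 from the period just before the light. Keep dendrites and axons separate, average the trains within each animal, and compare the retinal-fed flies with their siblings, using the fly as the unit of replication.

Extra work is called for when an excitatory contact is present but the target stays quiet. That is what happens with LC10a input to male aDNs, where inhibition conceals the response until the dendrites are imaged under picrotoxin and CGP54626. The purpose of those drugs is to avoid mistaking a hidden pathway for a nonfunctional one.

In the case you describe, the response is already plain in ordinary saline, so there is no silence to explain. Your retinal-free siblings also show that the light alone does not account for it. A claim about a monosynaptic link would need its own test, but your proposed sentence makes no such claim. Stay with saline, and write that activating these projection neurons excites female aDNs.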